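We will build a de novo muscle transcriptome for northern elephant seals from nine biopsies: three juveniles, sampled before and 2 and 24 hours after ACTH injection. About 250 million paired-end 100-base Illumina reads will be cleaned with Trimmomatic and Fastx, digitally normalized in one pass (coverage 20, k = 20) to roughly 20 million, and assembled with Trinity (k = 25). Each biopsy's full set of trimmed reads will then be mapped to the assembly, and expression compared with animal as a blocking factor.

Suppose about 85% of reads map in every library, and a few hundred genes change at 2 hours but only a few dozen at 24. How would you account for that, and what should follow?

My first question is whether keeping only 8% of the reads leaves an incomplete reference. Digital normalization was designed for deep, uneven data, including transcriptomes, and relies on many reads being redundant. Muscle fits that well, since myosin, actin and mitochondrial transcripts dominate. Reads are discarded only once their sequence has reached about 20-fold coverage, so rare transcripts are largely retained, although some isoform junctions may be lost.

I can also size the loss directly. About 85% of the full read sets map, so at most about 15% of reads are unrepresented, including errors and unassembled intronic sequence. That doesn't prove every rare transcript assembled, but the same reference serves every time point, and counting uses unnormalized reads. To explain the contrast, assembly would have to selectively lose hundreds of late-responding genes, which I find unlikely.

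I also wonder how much reflects sedation, handling or time of day, since there is no saline group. These could contribute some genes, limiting attribution to ACTH alone, but an ACTH-driven cortisol rise should itself alter muscle transcription within two hours.

I would read this as an acute, largely transient response that has mostly subsided by 24 hours. I would keep the assembly, aggregate isoforms to genes, annotate the changes and look for glucocorticoid targets such as FKBP5, DDIT4 and KLF15. Then I would check that the early fold changes actually shrink at 24 hours in each seal, compare them with cortisol if available, and examine the remaining few dozen as persistent or delayed responses.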